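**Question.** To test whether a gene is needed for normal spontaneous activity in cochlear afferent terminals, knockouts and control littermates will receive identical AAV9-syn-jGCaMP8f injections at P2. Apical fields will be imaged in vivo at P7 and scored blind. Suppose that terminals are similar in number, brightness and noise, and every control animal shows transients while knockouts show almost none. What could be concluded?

**Model answer.** Counts from small, faint sources omit events that fail to clear the noise. That probably explains why this viral label reports rates around tenfold below transgenic GCaMP6, making it a poor choice for baselines.

For such omissions to manufacture a difference, however, detection would have to be worse in one group. Here delivery and signal quality match, and the controls show that normal activity is detectable. A large contrast between identically injected groups is a suitable use of the virus.

Loss of the gene therefore greatly reduces terminal calcium activity. The comparison can be reported as it stands, with the rates given as lower bounds.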